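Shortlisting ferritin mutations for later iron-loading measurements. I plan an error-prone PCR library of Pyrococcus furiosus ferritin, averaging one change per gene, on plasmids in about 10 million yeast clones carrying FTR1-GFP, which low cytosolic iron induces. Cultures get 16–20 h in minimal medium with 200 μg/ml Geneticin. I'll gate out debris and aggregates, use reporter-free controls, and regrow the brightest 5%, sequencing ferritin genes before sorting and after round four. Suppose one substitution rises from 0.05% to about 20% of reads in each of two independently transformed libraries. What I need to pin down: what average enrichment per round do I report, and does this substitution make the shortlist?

Your sorter selects whole cells while your sequencing counts ferritin genes, so a variant could hitchhike in a host that is bright for its own reasons, such as defective iron uptake. However, 0.05% of 10 million clones is roughly 5,000 independent transformants carrying this substitution, assuming reasonably even representation. A rare host mutation would lift whichever plasmid it happened to accompany, and it is very unlikely to pick the same substitution and carry it to 20% in two separate transformations. Common host variation would affect all variants and mainly dilute the selection.

Plasmids could also be lost during growth, particularly if your minimal medium contains ammonium sulfate, which weakens Geneticin selection. Glutamate as the nitrogen source avoids that. Still, cells without plasmid contribute no ferritin reads, so general loss costs sorting efficiency without favouring one substitution.

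Regrowth could favour a variant that burdens cells less. To explain the whole rise, it would need nearly a fivefold advantage per cycle, or roughly 17% per generation over an assumed ten generations. Simple relief from burden would be shared by the many inactivating mutations, and those cells should sequester less iron and be dimmer. Growth may contribute to the number, but it is a poor explanation for this particular winner.

The frequency rises 400-fold, so report the fourth root, a geometric mean of about 4.5-fold per round of sorting and regrowth. That is comfortably below the roughly 20-fold ceiling for a 5% gate. Expressed as odds against the rest of the library, it is about 500-fold overall, or 4.7-fold per round. The substitution makes the shortlist. Rebuild it in a clean plasmid for the iron-loading measurements, and measure ferritin abundance alongside iron to distinguish more iron per cage from more cages per cell.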